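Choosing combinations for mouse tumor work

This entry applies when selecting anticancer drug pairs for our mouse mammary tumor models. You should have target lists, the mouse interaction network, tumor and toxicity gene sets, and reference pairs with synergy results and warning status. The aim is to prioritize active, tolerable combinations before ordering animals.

1. Never reject pairs merely for lying near toxicity genes. In human networks, unflagged synergistic pairs tend to lie nearer both these and tumor genes than flagged antagonistic pairs do.
2. Propagate from pooled targets to measure preferential reach. Iterate p ← 0.5Wp + 0.5p₀ to convergence, with normalized adjacency W and uniform seed weights p₀.
3. Run positive-tailed, preranked enrichment on non-seed genes above the probability curve's elbow, because this better distinguishes disease from toxicity.
4. Confirm directions using reference pairs, because cardiotoxicity and neurotoxicity can stay reversed and transfer to mice is uncertain.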